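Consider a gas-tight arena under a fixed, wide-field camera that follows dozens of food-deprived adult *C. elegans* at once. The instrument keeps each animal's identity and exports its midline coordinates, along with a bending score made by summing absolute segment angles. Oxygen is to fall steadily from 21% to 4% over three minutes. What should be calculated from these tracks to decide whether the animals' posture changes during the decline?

The calculation follows from how a worm's shape is composed. Convert each reliable midline, leaving out unresolved coils, into a vector θ(t) of 24 signed angles. The instrument's score is then

B(t) = Σᵢ |θᵢ(t)|.

Forward crawling passes a wave down the body. A regular traveling wave can be written as two fixed shapes, much like a sine and a cosine, with oscillating weights. Two shapes should therefore capture undulation, with other bending superimposed on them.

To obtain those shapes, apply principal component analysis to pooled wild-type postures. The components are called eigenworms, and we take the first two, e₁ and e₂, at unit length. Use the same pair at every oxygen level. With m holding each angle's mean over time, the weights are

aₖ(t) = eₖ · [θ(t) − m].

Reconstructing and restoring the means gives the undulation mode,

u(t) = m + a₁(t)e₁ + a₂(t)e₂,

and what is left defines the turning mode,

r(t) = θ(t) − u(t).

Substitution shows the weakness of the score:

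B(t) = Σᵢ |uᵢ(t) + rᵢ(t)|.

A smaller u combined with a larger r can leave B almost where it was. We therefore need the size of each part:

U(t) = Σᵢ |uᵢ(t)| and R(t) = Σᵢ |rᵢ(t)|.

Since the parts can have opposite signs at a segment, U + R generally exceeds B, and none of the three can be recovered from the other two.

In food-deprived adults crawling forward through this gradual decline, U does fall and R does rise, while B changes only slightly. The algebra allows cancellation, and it is the likely explanation, though the algebra alone does not prove it.

Finally, retain forward movement and align the tracks to the start of the decline. Average U, R and B within each animal over baseline and over the stimulus, and treat each animal as one replicate. Judge the posture response from those three comparisons together.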